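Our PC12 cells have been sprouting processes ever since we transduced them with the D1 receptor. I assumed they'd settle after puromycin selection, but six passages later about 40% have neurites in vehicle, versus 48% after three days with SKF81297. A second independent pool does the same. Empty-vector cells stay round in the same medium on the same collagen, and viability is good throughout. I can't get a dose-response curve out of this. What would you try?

Your cells are probably stimulating themselves. PC12 cells release dopamine, which can keep D1 active and leave little for SKF81297 to add. Passaging won't fix that, so block the receptor during growth and deplete dopamine during the assay:

1. Grow and plate in 10 µM haloperidol, which blocks D1 at this concentration. Established neurites can linger, so ideally transduce afresh with it present.
2. The day after plating, wash thoroughly, since carryover lowers apparent potency.
3. Keep 10 µM reserpine in vehicle and agonist wells to deplete dopamine, or sprouting will resume.
4. Add your SKF81297 series, including 10 µM as a positive control. After 48 to 72 hours, score neurite length per cell for more range, subtracting the reserpine plus vehicle baseline.

These doses are starting points, so pilot them on sparsely replated cells. Reserpine and the antagonist SCH23390 (10 µM) should each lower the baseline, and agonist should restore outgrowth under reserpine, showing it isn't simply toxic. Measure cAMP alongside empty-vector cells too, and include 10 µM forskolin to find the ceiling for cAMP-driven outgrowth.

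If only SCH23390 works, depletion may be incomplete, so try pretreating with the dopamine synthesis inhibitor alpha-methyl-p-tyrosine (0.1 to 1 mM), plus frequent medium changes. If sprouting persists, suspect constitutive activity from too much receptor. Isolate clones that stay round but respond to agonist, or remake the line with a weaker or doxycycline-inducible promoter, at an MOI of about 0.3. For induction, use tetracycline-free serum and try 1 to 100 ng/mL doxycycline, starting a day before agonist.

If you only need agonist potency, a 30-minute cAMP assay in D1-expressing CHO cells is the easier route.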